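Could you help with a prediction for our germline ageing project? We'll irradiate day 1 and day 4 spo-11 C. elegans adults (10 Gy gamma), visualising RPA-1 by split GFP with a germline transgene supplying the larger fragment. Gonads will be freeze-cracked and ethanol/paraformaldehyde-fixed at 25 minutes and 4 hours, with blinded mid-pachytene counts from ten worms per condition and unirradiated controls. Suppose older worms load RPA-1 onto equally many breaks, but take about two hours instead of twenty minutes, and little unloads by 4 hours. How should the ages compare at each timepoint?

Split GFP lights up where the small tag on RPA-1 has paired with the larger fragment. That pool forms before irradiation, so new foci reflect recruitment without a wait for the fluorophore to mature. Because spo-11 worms lack programmed meiotic breaks, foci above the unirradiated level mostly mark radiation damage.

Could an age-related fall in the larger fragment lower the counts? Each focus contains many RPA molecules and you are counting spots, so moderate dimming should lose few of them. Supply would have to drop enough to make foci undetectable, which there is no particular reason to expect by day 4. That would also depress the 4-hour count, whereas a delay predicts catching up.

At 25 minutes, day 1 worms should therefore be near their plateau, while day 4 worms should have clearly fewer foci per nucleus, probably only modestly above their unirradiated controls. By 4 hours, both ages will have finished loading and lost little, so their background-subtracted counts should be about equal.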